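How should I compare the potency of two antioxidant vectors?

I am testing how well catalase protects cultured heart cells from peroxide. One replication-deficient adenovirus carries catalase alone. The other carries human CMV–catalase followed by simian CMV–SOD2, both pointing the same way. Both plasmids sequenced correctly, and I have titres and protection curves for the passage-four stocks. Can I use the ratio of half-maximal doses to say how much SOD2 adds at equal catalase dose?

First establish that equal titres give equal catalase doses. Your dual vector may now carry mostly SOD2 alone. Its promoters share just 61% or so of their sequence, but can still recombine during amplification and remove nearly all the catalase within three passages. Neither titre nor plasmid sequencing would warn you, and you could wrongly conclude that SOD2 adds nothing or does harm.

For each purified stock, measure catalase and backbone by digital PCR. Divide its catalase/backbone ratio by that of its plasmid, then multiply the genome dose by the result. Also compare viral and plasmid digests, looking for extra bands and a depleted catalase fragment. Do measure this, as the evidence is slim and losses may depend on the transgene.

If much is missing, rescaling the curve will not rescue your comparison, because deleted genomes still deliver SOD2. Remake the vector with CMV and the unrelated EF1α promoter, use different polyadenylation signals, verify it and repeat the curves. Alternatively, if every cell need not receive both genes, hold your catalase vector constant and titrate in a separate SOD2 vector.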